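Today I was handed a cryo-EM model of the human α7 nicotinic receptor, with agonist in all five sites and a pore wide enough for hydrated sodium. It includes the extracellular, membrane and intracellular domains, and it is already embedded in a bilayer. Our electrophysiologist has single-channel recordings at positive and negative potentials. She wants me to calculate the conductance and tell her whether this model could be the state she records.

My first impulse is to pin the backbone to the deposited model and switch on the field. That protects the pore, but it also pins the extracellular domain. Cations may arrive mostly through fenestrations between its subunits, and if those are too tight, I could get severalfold too little inward current. I might then reject a perfectly good open pore. The protein has to relax before I fix its shape.

I will hold the backbone at 5 kcal/mol/Å² for 5 ns, ease the restraint off over 20 ns, and equilibrate freely for 25 ns. Then comes the part that matters most: four runs of 1 µs with no backbone restraints and no voltage. Relaxation can take over half a microsecond, so ordinary equilibration will not do. Distance restraints near 0.25 kcal/mol/Å² will keep the agonist seated.

I will plot each domain's RMSD, pore hydration, and the radii of the pore, apical opening and fenestrations, discarding everything before the plateau. From the remainder I will take at least two frames with wet pores and typical fenestrations, committing to them before I see any currents. Collapsed frames are unusable.

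Each backbone then gets restrained to its own frame at 5 kcal/mol/Å², with the deposited model as a control. I will apply 0, ±100 and ±250 mV through E = V/Lz, with Lz the box height. Each voltage needs at least three 150 ns runs, longer if crossings are rare. Current is net transferred charge over time.

She will get separate inward and outward slopes and their ratio, since a match in one direction could conceal a failure in the other. I should also warn her that support for this procedure is narrow, some false rectification may remain, and outward conductance may overshoot. The control will show what relaxation changed for us.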